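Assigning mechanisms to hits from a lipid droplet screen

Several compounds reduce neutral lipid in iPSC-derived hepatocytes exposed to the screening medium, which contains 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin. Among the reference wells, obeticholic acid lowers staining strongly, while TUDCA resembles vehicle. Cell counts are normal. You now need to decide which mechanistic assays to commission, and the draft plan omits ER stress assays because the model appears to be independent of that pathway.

Reassess the model before narrowing the plan. A palmitate load that gives an excellent screening window can erase the response to a chemical chaperone. Obeticholic acid can remain effective under the same conditions, so its success does not validate the TUDCA negative.

1. Rebuild the medium at 0, 50, 100 and 200 µM palmitate. This is the essential change. Retain 25 µM oleate, since thapsigargin generates little lipid unaided.
2. Give every medium four arms: no addition, 500 µM TUDCA, 1 µM thapsigargin, and both, with TUDCA going in first. Include carrier and each drug without fatty acids. Triplicates of these 19 conditions occupy 57 wells.
3. After 18 hours, record lipid per cell. Call the fatty-acid-only value F, the thapsigargin value S, and the value with both drugs R.
4. Compute (S − F)/S, the portion attributable to the stressor. In the screening medium it may be less than half. That dilution explains only part of the masking, so arithmetic on the existing plates cannot recover the answer.
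5. Compute the portion reversed, (S − R)/(S − F), treating 0 and 50 µM as primary. Disregard it when S and F nearly coincide.
6. Verify stable nuclear counts, and see whether TUDCA reduces lipid in the absence of thapsigargin. In parallel wells, assay CHOP and spliced XBP1 near 4 hours, as they may subside overnight. A lipid negative means little unless TUDCA suppresses them.
7. Repeat independently at the lightest load that clearly separates S from F. The suggested range has support from just one donor line, dose and duration, so let your own series decide.

If rescue appears, keep ER stress assays in the plan and retest the hits at that load. TUDCA has additional activities, so each hit will still need its own evidence of mechanism.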